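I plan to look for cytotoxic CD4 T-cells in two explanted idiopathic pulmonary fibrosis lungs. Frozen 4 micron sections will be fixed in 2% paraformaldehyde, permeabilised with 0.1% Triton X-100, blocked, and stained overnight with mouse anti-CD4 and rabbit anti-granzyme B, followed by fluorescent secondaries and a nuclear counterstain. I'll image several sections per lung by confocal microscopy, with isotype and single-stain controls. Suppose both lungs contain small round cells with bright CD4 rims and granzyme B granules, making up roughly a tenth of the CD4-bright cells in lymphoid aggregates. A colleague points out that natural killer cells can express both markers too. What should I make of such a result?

Your colleague's alternative depends on how much CD4 natural killer cells carry. Some activated ones express it, but they are uncommon and usually dim, while lymphoid aggregates are rich in CD4 T-cells. To explain your result, they would have to make up about a tenth of all CD4-bright cells there, which is very unlikely. Macrophages fit poorly too, being larger and dimmer for CD4.

I also considered whether processing could put granzyme B in the wrong cells. Freezing and Triton can release granule contents, but that should give weaker or diffuse staining, rather than discrete granules inside a subset of cells. Paraformaldehyde adds to lung autofluorescence, and secondaries can bind nonspecifically, but your controls would reveal both. Granules in an adjacent CD8 cell could occasionally be misassigned, though confocal planes through the nucleus should largely settle which rim encloses them.

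With clean controls, I would read this as good evidence that both lungs contain granzyme B-positive CD4 T-cells with a cytotoxic phenotype. Adding CD3 would formally confirm the lineage, but I would expect it to agree. The result shows their presence in two end-stage lungs, without establishing that they kill cells or drive fibrosis.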